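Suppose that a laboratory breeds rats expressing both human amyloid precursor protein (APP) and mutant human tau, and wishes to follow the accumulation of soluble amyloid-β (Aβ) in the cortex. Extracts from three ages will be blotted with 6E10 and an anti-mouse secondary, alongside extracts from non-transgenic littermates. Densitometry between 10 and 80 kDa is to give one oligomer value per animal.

Ordinarily one sums the bands absent from non-transgenic animals, but these controls also lack human tau. Hippocampus from PS19 mice, which have human tau and no human APP, gives a 55 kDa band on 6E10 blots that cannot be human Aβ. Antibody binding to tau is the probable source, although secondary binding to endogenous IgG remains possible. Rat cortex should be checked for the same problem. Measure bands individually and exclude any near 55 kDa. Restore that band only after running matched tau-only and secondary-only controls and confirming it with an end-specific Aβ antibody.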